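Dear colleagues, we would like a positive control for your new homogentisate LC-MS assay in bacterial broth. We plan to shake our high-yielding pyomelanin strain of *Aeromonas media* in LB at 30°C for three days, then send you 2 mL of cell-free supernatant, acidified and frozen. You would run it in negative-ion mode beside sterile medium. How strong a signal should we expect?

Thank you for checking. Your control assumes that something made early in a process will still be there at the end. Wherever removal continues after production slows, a late sample can be empty however much was made. Small fibrin clots injected into a rat's brain circulation are an example: they block vessels, yet can vanish within a day by a route nobody has established.

In your flask, the vanishing material is free homogentisate, probably because it oxidizes quickly and its products go on polymerizing. Expect little or no signal after three days, however impressive the colour. We might then blame a perfectly good assay, and freezing cannot bring back what was lost during growth.

Please collect when the broth first turns visibly brown. Under your conditions, that is about 24 h, when homogentisate is highest. It is very low at both 12 and 36 h, so follow the colour and avoid leaving the flask for another night. Spin at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL of supernatant, spin again, and store at −20°C. We will look for m/z 167 and confirm the peak with a standard.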